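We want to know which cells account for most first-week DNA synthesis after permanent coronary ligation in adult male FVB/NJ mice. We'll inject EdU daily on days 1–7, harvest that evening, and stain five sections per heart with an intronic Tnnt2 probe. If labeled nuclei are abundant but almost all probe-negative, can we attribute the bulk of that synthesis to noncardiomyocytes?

Best answer: People will ask whether the EdU reached the heart, but abundant labeled nuclei would settle that. You are also comparing populations at one early deadline, which can make the slower seem incapable. Drug delivery has the same trap, since enzyme injected into brain ventricles stains around vessels on day one but shows in neurons only later. Here, cardiomyocytes peak around days 12–15, at roughly 0.5% of border and 2% of infarct nuclei, about ten or more times their early labeling.

That misleads only if you draw conclusions about eventual capacity. Your question concerns the first week, which is what you are labeling, and later synthesis cannot change who contributed then. So yes, run it as designed and attribute most first-week synthesis to noncardiomyocytes.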